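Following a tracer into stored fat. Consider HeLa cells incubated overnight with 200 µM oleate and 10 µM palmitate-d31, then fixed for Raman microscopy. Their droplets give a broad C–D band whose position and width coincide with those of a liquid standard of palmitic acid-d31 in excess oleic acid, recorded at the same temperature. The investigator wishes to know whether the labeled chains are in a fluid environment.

The direct comparison is sufficient here. Fatty acid standards fail when palmitate loading produces ordered droplets with a narrower band at lower wavenumber, and phospholipid references are then needed. These droplets already match a liquid, so there is no such band to account for.

Subtract background, crop both spectra to 2000–2300 cm⁻¹, remove the slope and normalize to equal area. Subtract the standard from each droplet spectrum and confirm that the remainder lies within replicate noise. The chains can then be described as fluid-like, although the match establishes neither composition nor viscosity.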